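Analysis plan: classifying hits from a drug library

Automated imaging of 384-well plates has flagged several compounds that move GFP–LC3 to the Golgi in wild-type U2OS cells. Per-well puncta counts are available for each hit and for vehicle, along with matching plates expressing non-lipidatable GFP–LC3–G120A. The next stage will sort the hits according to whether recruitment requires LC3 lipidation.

Classification will await plates carrying each reporter separately in ATG5 knockouts verified to lack LC3-II. Existing plates cannot establish a requirement, because endogenous lipidated LC3 may mask G120A recruitment. We will subtract vehicle counts within each line and reporter. Hits recruiting both reporters to the Golgi in knockouts will be classed as lipidation-independent, even if G120A was diffuse in parental cells. Hits recruiting only normal GFP–LC3 in parental cells will be classed as dependent, provided knockouts retain the target membranes. Others will remain unresolved. How often compounds show masking is unknown.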